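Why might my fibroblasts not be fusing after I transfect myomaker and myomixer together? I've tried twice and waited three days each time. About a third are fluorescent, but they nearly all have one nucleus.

My first suspicion is that too few cells expressing both proteins are touching a suitable partner. The pair is sufficient to fuse fibroblasts, but myomaker must be in both cells and myomixer in at least one. With a third transfected, most neighbours can't take part, and three days of division dilutes the plasmids further. Sort the fluorescent cells at 24 hours and replate them near confluence, or use retroviral or lentiviral delivery to reach most of the culture. Once they're dense, switch to 2% horse serum to slow growth.

Next, check whether either protein is tagged. Both are small membrane proteins that can lose activity with tags, particularly a fluorescent protein, so if your signal comes from a direct fusion, I'd fix that first. Use untagged versions with a separate marker.

The third possibility is that one protein is barely expressed, since fluorescence may report only one plasmid. Sequence both, start at a 1:1 ratio and confirm expression by Western or staining. Don't boil the myomaker sample, as proteins with several membrane spans tend to aggregate.

The quickest way to separate these is to put the same plasmids into 293T cells, where most cells will take them up, with myomaker alone as a comparison. Syncytia within 48 hours mean that the constructs work and your fibroblast delivery or density needs attention. No fusion points towards the constructs. In that case, if they carry an IRES reporter, try versions without it, since the cassette can mask weak fusion, though it may not matter for this pair. If the constructs work but your fibroblasts still resist after enrichment, move to 10T1/2 cells with viral delivery, a well-established system for this pair.

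For the next attempt, label one batch of expressing cells green and another red, mix them, and look for double-coloured cells with several nuclei after two to three days. That reveals modest fusion and distinguishes it from the binucleate cells left by failed division.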